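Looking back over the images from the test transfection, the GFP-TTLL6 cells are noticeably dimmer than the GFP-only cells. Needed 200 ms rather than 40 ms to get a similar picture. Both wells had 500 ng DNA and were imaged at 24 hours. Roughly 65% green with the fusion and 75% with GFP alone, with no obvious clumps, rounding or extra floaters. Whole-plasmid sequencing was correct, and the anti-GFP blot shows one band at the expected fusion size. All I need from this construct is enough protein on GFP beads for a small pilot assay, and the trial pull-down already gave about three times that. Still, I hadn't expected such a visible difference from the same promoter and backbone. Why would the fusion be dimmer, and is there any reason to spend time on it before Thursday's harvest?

This is normal, and there's no reason to spend time on it before Thursday. Free GFP is small, stable and folds efficiently, so it accumulates to unusually high levels. A large fusion such as GFP-TTLL6 generally yields fewer molecules and often turns over faster, even with the same promoter. The larger plasmid also means that 500 ng contains fewer copies. Together, those effects can easily explain a roughly fivefold difference in exposure.

The small gap between 65% and 75% green fits too, since more weakly expressing cells fall below your detection threshold. The correct sequence, single full-size band and healthy cells cover the things worth checking, and your pull-down already gives three times what you need.

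Keep the DNA amount per well and the harvest time as they were in the trial, scaling with growth area if you use larger dishes. If GFP-only beads are your negative control, they will probably carry much more protein, so start with about a fifth as much of that lysate, topped up with untransfected lysate to keep the background comparable.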